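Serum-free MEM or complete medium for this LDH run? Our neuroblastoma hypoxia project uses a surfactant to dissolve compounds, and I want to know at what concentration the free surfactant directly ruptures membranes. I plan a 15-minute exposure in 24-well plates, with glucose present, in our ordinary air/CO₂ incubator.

Best answer: Removing a growth stimulus lowers energy needs, which can hide any injury caused by running short. In hypoxic neuroblastoma cells, serum withdrawal can prevent most damage, probably by slowing protein synthesis. Labs' results vary, so hypoxia work calls for 10% serum and a pilot with and without it.

That explanation requires an energy shortage, however, and your cells will have both oxygen and glucose. A surfactant dissolves membranes physically, without waiting for ATP to run out.

Go serum-free for this run, which also avoids serum LDH and binding of surfactant to serum proteins. Add your dilution series, subtract cell-free blanks, and express release relative to Triton-lysed wells.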